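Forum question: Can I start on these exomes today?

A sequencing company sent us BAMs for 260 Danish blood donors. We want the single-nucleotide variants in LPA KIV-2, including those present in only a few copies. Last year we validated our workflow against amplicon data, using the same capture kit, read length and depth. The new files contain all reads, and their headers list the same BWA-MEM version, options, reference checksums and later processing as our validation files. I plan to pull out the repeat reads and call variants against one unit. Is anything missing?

Best answer: You can go ahead with the BAMs you have.

Outside alignments become a problem when the aligner, version, options or reference differ from those you validated. The genome alignment divides reads between KIV-2 and its nearly identical neighbors, and later realignment cannot undo that division. Such files need complete remapping first. Your headers confirm an identical pipeline, so remapping would only repeat work already done.

1. Determine each donor's subtype. Count LPA reads containing the short motif spanning the T allele at position 86 of KIV-3 exon 1, which predicts KIV-2B carriage. Set the threshold at the mean plus two standard deviations of the counts in comparably sequenced known noncarriers. The marker is imperfect and established only in Europeans.

2. Choose the region. Above the threshold, use the whole repeat. Otherwise, omit the first-exon region of the KIV-2B unit, the third copy in transcription direction. That region attracts misleading reads in noncarriers, but carriers lose real variants without it.

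3. Extract with strict repeat boundaries and keep multimapping reads. Including neighboring kringles or the whole gene turns their sequence differences into false variants.

4. Realign the extracted reads to one unit and call variants at fractions down to about 1%.

5. Inspect the KIV-2B variants at exon 1 positions 14, 41 and 86. They should have similar fractions within a carrier. About a fifth of Europeans lack KIV-2B, so finding them in nearly everyone suggests misassigned reads.

6. Compare a subset with repeat-specific amplicon sequencing, separately for carriers and noncarriers. Calculate F1 = 2TP/(2TP + FP + FN), where TP counts shared calls, FP counts exome-only calls and FN counts amplicon-only calls.

Report each variant with its fraction, since these reads cannot tell you which copy carries it.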